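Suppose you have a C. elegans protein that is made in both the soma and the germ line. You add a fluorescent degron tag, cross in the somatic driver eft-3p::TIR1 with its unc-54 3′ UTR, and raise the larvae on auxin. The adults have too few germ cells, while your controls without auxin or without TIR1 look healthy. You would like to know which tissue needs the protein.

Most of you will say the soma. But this driver can strongly deplete a tagged protein in germ cells too, probably through weak germline TIR1 expression. Loss there could explain the whole phenotype, and your healthy controls cannot exclude it. The evidence comes from one target under prolonged treatment, and labs report mixed results, so check your own protein.

Above all, measure it in germ cells. Use an independent germline marker to find the gonad's middle plane, and average about three distal regions. The fraction remaining is (test − background)/(reference − background). Your reference is tagged worms without TIR1, and your background is untagged worms carrying driver and marker. Do this for every driver at your actual dose, duration and stage, and also without auxin, since untreated siblings may already be partly depleted.

Then compare germline depletion by sun-1p::TIR1 with intestinal depletion by ges-1p or sheath depletion by lim-7p, and cross-check by tissue-restricted RNAi. You may claim somatic action when somatic depletion gives the phenotype while germline protein is measurably preserved. Until then, the site is unresolved.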